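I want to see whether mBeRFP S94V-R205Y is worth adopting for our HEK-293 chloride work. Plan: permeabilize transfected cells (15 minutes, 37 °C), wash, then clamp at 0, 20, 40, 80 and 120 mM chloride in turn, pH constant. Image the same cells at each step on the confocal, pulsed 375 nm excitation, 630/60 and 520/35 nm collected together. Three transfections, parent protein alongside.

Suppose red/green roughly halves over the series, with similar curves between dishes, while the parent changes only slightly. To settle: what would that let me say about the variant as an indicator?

I could say that the variant is a reproducible ratiometric chloride indicator in HEK-293 cells, with about a twofold range over 0–120 mM at this pH, and is worth adopting.

Chloride rises with imaging order, so could unequal bleaching of red and green mimic the response? That would require a large, variant-specific loss over only five imaging steps. The parent goes through the same exposures and barely changes, so this is unlikely. Simultaneous collection cancels laser fluctuations, the ratio corrects for expression level, and constant pH excludes a proton response. Agreement across three transfections supports using the curve as our calibration at these settings and this pH.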